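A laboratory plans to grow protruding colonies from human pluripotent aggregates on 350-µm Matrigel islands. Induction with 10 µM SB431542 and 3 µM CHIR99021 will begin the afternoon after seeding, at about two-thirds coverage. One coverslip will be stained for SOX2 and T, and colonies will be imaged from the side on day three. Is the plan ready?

A fate stain appears here in a procedure whose goal is a shape. Such intermediate signs exaggerate success when a later requirement fails unseen. In this system that happens when islands are full at induction: they usually develop a SOX2-positive centre and T-positive edge, yet mostly become domes, possibly because crowding upsets the forces within them.

That failure needs a filled island, and these will have a third of their matrix bare. They lie within the range that favours protrusion, at least about half covered but not yet confluent. The plan can run as written. Induce that afternoon, replace the medium daily for three days, and stain and image as intended.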